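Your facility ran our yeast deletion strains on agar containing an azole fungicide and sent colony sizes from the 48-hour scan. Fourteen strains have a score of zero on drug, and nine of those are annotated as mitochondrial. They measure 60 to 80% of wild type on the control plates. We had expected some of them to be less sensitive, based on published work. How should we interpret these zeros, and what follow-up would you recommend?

Treat these zeros as "no colony detected at 48 hours" for now. The likeliest explanation is that strains that already grow slowly were pushed below the detection threshold by the drug. Your expectation is reasonable, since loss of mitochondrial DNA often increases azole efflux through Pdr5, but this does not apply to every mitochondrial mutant. Some could be truly hypersensitive, particularly if wild type grew well on drug.

The quickest check is for us to review the images and raw sizes. Tiny colonies would indicate a threshold effect, while blanks that cluster or differ between replicates suggest failed pinning. Consistent blanks across separate plates favour real sensitivity. If the plates are still available, we would incubate them further and rescan.

Next, spot tenfold dilutions of all fourteen from matched cultures onto glucose agar with solvent alone and with a quarter, half, one and two times the screening dose. Include wild type, a pdr5 deletion as a sensitive control, and a rho-zero strain in the same background. Image daily for five days, comparing each strain with its own solvent control. Also plate on glycerol without drug to identify those that cannot respire.

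If results still conflict with the literature, compare the azole, medium and strain background, verify the deletions by PCR, and confirm with liquid growth curves.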